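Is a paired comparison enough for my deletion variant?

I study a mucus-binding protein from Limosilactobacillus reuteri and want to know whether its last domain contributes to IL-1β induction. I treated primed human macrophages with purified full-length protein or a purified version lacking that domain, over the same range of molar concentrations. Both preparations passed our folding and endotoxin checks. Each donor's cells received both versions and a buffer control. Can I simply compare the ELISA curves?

Yes, you can. Deletion comparisons become tricky when the stimulus is whole bacteria. Macrophages may engulf more mutant than parent, particularly after serum coating, and the surplus can cover up weaker IL-1β induction by each bacterium. Those experiments need uptake and release measured with and without opsonization. They also need a verified uptake block in both strains, or matched internal loads, since release may not require engulfment and the coating can itself depress it.

You added purified proteins at known molarities, so there is no bacterial load to differ between your wells.

Convert absorbances to concentrations using your standard curve, average the technical replicates, and plot each donor's two dose responses alongside the buffer control. Choose one summary, such as area under the curve against log concentration, and compare it within donors, reporting the paired difference and its confidence interval. A consistently weaker response to the shortened protein supports a role for the domain. If the curves coincide, report no detectable effect of removing it over the range you tested.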